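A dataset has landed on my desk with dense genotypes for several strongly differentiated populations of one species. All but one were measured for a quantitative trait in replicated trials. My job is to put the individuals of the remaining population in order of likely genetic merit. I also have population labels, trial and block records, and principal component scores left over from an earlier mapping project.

My reflex is to include the labels or scores, but association testing has a different goal. For an unmeasured population, fixed labels usually reduce accuracy, perhaps by wasting between-population information about alleles. Fixed scores often do little, yet their unshrunk slopes sometimes fail badly outside the training range.

So I will adjust for trials and blocks, keeping genetic population differences intact, and fit y = μ + u + e. Only μ is fixed. Var(u) is Gσ², with everyone included in the genomic relationship matrix G, and predicted u supplies my ordering.

What would change my mind? A tie across random folds would not, since each population would help predict itself. I need to remove populations one at a time and correlate prediction with phenotype inside the missing one. Others have reached differing conclusions, so I will try all three specifications, look at mean and worst losses, and require consistent gains before switching.

I should also strip the leading components from G. If the target is then barely connected to the training set, my ranking goes out with a warning.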